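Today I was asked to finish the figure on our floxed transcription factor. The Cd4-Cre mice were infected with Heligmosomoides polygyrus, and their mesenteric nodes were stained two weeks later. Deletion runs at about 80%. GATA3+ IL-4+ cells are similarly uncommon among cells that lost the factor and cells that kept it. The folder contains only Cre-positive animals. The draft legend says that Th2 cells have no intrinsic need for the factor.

I cannot support that legend yet. First I need Cre-negative littermates infected alongside mutants. If their cells outperform my undeleted cells, the whole mutant node may be short of the IL-4 that responding T cells normally provide. Both populations would then fail even if the factor were essential within each cell.

In that event, I will settle it with mixed chimeras, putting CD45.2 mutant and CD45.1/CD45.2 control marrow at 1:1 into irradiated CD45.1 mice. Half the marrow deleting at 80% leaves 60% of cells competent, triple what I have now. Infection follows at least eight weeks later.

My gates will be live cells, singlets, CD4 T cells and donor origin, leaving out host survivors. Staining the factor will stop escapers from diluting the mutant result. I will run a paired test on the donors' GATA3+ IL-4+ frequencies.

Everything rests on the control donor responding well, judged against control-only chimeras. If it does not, I will cut the mutant share. The legend survives only if deleted cells also respond normally.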